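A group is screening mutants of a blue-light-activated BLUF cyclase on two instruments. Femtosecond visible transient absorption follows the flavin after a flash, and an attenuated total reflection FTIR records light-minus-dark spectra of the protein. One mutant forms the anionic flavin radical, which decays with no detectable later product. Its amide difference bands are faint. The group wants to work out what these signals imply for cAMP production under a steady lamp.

A flash experiment measures yield per excitation, whereas catalysis depends on the fraction f of protein in the lit state.

Let Φ be quantum yield, σ absorption cross-section, I photon flux and τ lit-state lifetime. For two states,

df/dt = ΦσI(1 − f) − f/τ.

Setting this to zero gives

f = ΦσI/(ΦσI + 1/τ).

Half occupancy needs only ΦσIτ = 1. When τ is seconds, a bright lamp can therefore accumulate a state too rare to see after one flash.

Now allow some protein to be lit-like in darkness. Subtraction removes its contribution:

ΔA ∝ f(light) − f(dark).

A small difference permits both terms to be large. Thus the two results, even together, are compatible with near-wild-type efficiency.

To decide, look for a partial flavin red shift under sustained light, then measure turnover under that light regardless. Vary ATP, fit v = kcat[E][S]/(KM + [S]), and compare kcat, KM, their ratio and absolute dark rates with wild type. The derivation shows what is possible, but whether either mechanism operates in this mutant needs testing.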